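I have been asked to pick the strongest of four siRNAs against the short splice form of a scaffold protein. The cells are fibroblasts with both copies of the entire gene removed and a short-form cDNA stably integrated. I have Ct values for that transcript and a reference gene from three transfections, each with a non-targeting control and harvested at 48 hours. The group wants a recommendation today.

Do I need long-form measurements first? I would if these cells made both forms, because an isoform-specific siRNA can reproducibly lift or depress its target's sibling, and each siRNA can do so differently. But the native gene is gone, and the cDNA supplies only the short form. No long transcript can be made, so my data are enough.

I will calculate the remaining fraction as 2^(−ΔΔCt) against each transfection's control, compare the three repeats, and recommend the siRNA that consistently leaves the least transcript.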